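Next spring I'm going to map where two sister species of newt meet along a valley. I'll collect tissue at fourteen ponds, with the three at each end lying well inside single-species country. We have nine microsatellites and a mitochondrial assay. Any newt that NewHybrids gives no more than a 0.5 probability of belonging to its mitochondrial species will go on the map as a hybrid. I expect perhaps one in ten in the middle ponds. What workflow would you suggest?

The detail that stands out is one hybrid in ten from only nine microsatellites. With that many loci and that cutoff, NewHybrids can mislabel roughly the same share of pure animals in a pair of sister species. Whether it does so in your newts is unknown, so measure the background before drawing a zone.

First, take the end ponds as your references and have hybriddetective create genotypes of known ancestry: each pure species, F1, F2 and the two backcrosses.

Second, put them through NewHybrids exactly as you will the real newts. The percentage of pure genotypes labeled hybrid is the background your map must rise well above. Also record how many of the artificial hybrids are recognized.

Third, classify the real newts repeatedly, using the whole valley and then different groups of ponds. False calls can largely disappear when the sample set changes, so look for an excess that survives regrouping.

Fourth, run Structure with two clusters and mark newts with 0.9 or less assignment to their mitochondrial species. Keep the end ponds in, since shared ponds on their own can look falsely admixed. Structure can overlook real hybrids, so don't drop a suspect just because it disagrees, and don't regard a match as confirmation. Nor should the other species' mitochondria alone earn a newt a hybrid symbol.

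Fifth, make the decision. A low background, good recognition of artificial hybrids and a large, persistent excess in the middle ponds together justify mapping a hybrid zone. If many artificial hybrids slip through, leave ponds without calls marked as unresolved.

Sixth, if the panel falls short, see whether a tougher cutoff helps, and send suspects plus pure newts from both ends for genotyping at thousands of SNPs. Do that genotyping too if you can't run the simulations. Plot suspects as open circles labeled putative, and fill in those that the SNPs confirm.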